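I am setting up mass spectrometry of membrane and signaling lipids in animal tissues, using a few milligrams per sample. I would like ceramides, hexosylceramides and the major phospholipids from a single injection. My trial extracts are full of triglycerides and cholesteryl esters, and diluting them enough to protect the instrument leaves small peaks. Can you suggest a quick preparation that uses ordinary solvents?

Most people would first shake the extract with hexane and 95% methanol, trusting ceramides to stay with the phospholipids. Unfortunately, that much water forfeits over half the ceramide signal obtainable with dry methanol, and short chains are not evidently spared. Use 2% water instead. The penalty shrinks to around a quarter, most of your unwanted fat still goes, and phospholipids and hexosylceramides remain.

Spike the tissue with standards for each class, including deuterated ceramide, which corrects for loss without recovering sensitivity. For dried extract from roughly 3 mg, add 1 mL of accurately prepared 98% methanol and 2 mL of hexane. Give it three 30-second vortexes and centrifuge for five minutes. Evaporate the bottom phase under nitrogen at 30°C, then redissolve it with less dilution than before.

This guidance rests on one tissue type, so test your own pool in triplicate at 0%, 2% and 5% water. Measure both phases, verify that the standards follow the native lipids, and settle on the driest mixture that removes enough triglyceride.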